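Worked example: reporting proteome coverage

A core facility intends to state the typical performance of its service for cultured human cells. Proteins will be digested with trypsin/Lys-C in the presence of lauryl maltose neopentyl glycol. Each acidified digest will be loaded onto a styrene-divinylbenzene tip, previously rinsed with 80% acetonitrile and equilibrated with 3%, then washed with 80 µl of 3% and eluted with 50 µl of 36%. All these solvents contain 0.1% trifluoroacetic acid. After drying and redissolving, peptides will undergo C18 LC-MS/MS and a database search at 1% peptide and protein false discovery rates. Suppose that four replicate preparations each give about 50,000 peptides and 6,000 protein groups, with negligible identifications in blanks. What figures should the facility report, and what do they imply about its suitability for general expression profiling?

The step worth examining is the 36% acetonitrile elution, since it is weaker than the usual 60 to 80% and could leave hydrophobic peptides on the tip. Here it serves a purpose: lauryl maltose neopentyl glycol has two alkyl chains and binds strongly, so a moderate eluent releases peptides while largely leaving the surfactant behind. Most tryptic peptides elute from reversed-phase material by about 30 to 35% acetonitrile, which is also where analytical gradients commonly end.

To undermine general profiling, the loss would have to remove most usable peptides from a substantial fraction of proteins. It is more likely to trim a small hydrophobic tail, and even membrane proteins often supply peptides from their soluble regions. Your counts also already include that loss. About eight peptides per protein group, reproduced across four preparations, indicates a healthy workflow, and the clean blanks argue against meaningful contamination or carryover.

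The other risk is overstating what the counts measure. Pooling all four runs would give a larger total than a customer should expect from one sample, and identifying a protein does not guarantee precise quantification. Both points can be handled using the data you already have.

I would report approximately 50,000 peptides and 6,000 protein groups per preparation, at 1% peptide and protein false discovery rates, from four preparations with negligible blank identifications. Give the range, cell type, input amount, instrument and gradient, together with the number of groups quantified in all four and their median coefficient of variation. That depth is roughly half or a little more of the proteins expressed in a cultured human line and is well suited to general expression profiling. Scarce, very small and extremely hydrophobic proteins will be underrepresented, as usual, but there is no reason to discount the figures or change the elution.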